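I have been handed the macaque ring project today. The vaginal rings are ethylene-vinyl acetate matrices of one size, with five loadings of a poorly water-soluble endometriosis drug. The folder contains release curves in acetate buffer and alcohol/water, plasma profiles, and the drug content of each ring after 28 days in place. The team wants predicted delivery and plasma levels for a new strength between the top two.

My first instinct is to scale by the square root of loading, but that assumes the polymer sets the pace. These animals have very little vaginal fluid, and it could saturate even with tissue continually absorbing drug. Past a threshold, every ring would deliver about the same mass, however different they look in alcohol/water.

I will therefore overlay the buffer curves first. Overlap would be a warning, though it might only mean that the bottles saturated. The stronger check is starting content minus residual content. If the upper loadings lost similar masses, far below sink release, and kept most of their drug, I have a ceiling. The new strength should then deliver that mass too.

For the time course, I will fit each sink curve with P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). P0 is the burst, A is the fast pool, and B = loading − P0 − A. I need samples within the first eight hours to pin down P0.

Then comes the decisive step. Leaving the amounts alone, I divide both rates by (1 + γ) and find the γ that gives the mean loss at day 28. Five loadings need five values, because sharing one would erase any plateau. I can fit them against loading, trying a quadratic, and apply the interpolated value to the new ring's sink curve once it is measured.

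The slowed rate becomes the input to a population pharmacokinetic model, with one absorption rate for the burst, another for sustained release, and log-normal variation in γ. I will fit plasma concentrations and each animal's released amount together.

Finally, I will drop a middle loading, refit, and predict it, aiming for area under the curve and peak within 10%. Peaks are the likelier failure. Support for this approach is slim and saturation is only inferred, so I cannot borrow a human threshold for a different species, drug and polymer.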